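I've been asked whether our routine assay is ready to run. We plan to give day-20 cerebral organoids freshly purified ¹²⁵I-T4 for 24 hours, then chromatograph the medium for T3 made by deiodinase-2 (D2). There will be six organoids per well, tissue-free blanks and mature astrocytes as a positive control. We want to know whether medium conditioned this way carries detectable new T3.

I'd be looking outside cells for something made inside them. When a signal needs a further event after the activity itself, real activity can go unseen. Mouse hunger neurons stimulated through an engineered Gs-coupled receptor can drive feeding yet, for unknown reasons, show no rise in the usual activation marker, c-fos.

Here T3 must survive and get out. Organoids this young can have active D2 and release no detectable T3, possibly because their precursors retain it. If I were asking about the enzyme, I'd need sonicates, with unlabeled T3 to shield the product from deiodinase-3.

But our question is what the medium carries. Hormone that is retained or destroyed really isn't there, so a negative would answer us correctly. I'll run the plan as written and report blank-subtracted T3 in the medium.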